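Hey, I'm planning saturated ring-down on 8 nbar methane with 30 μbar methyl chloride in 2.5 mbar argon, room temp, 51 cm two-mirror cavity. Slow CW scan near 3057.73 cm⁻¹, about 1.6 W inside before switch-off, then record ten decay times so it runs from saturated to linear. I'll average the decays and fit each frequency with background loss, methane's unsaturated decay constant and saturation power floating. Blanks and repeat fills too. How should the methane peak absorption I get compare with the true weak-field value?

A two-mirror cavity holds a standing wave, so at line centre both directions saturate the same molecules and a Lamb dip is possible. At 2.5 mbar the collisional half-width is roughly 4 MHz, against a Doppler half-width of about 140 MHz, so any dip would be a narrow central feature, somewhat power broadened and softened by velocity-changing collisions with argon.

What matters is which fitted parameter it lands in. A Lamb dip means that the gas saturates more easily at that frequency, and it vanishes as the power falls. You float the saturation power at every frequency, so it can drop at the centre, by up to about a factor of two. Meanwhile, ten decay times take 1.6 W down to roughly 70 μW, so the later part of the decay anchors the unsaturated rate. Methyl chloride stays essentially linear and goes into the background loss.

Your methane peak should therefore match the true weak-field value within the fit uncertainty, with no appreciable central dip in the recovered absorption.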